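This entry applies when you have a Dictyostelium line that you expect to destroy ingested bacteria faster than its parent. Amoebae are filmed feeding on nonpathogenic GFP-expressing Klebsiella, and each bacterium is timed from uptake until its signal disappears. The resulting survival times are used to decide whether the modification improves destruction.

1. Plan to slow the parent first. Sparse cultures finish in 3–5 minutes, which can conceal an improvement.
2. Assay the parent alone at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Denser growth can delay destruction severalfold, but this needs confirming for each strain.
3. Commit to the lowest density giving a 15–20 minute median with normal motility and feeding. This leaves room to detect acceleration in cells that still function well.
4. Harvest both lines at that density every time, because a more crowded parent would give the modified line a false advantage.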